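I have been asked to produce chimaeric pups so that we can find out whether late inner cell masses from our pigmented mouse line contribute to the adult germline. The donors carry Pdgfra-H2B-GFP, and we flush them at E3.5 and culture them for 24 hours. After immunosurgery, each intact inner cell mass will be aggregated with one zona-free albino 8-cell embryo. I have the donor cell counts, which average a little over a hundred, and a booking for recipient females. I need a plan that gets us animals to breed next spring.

I must attach each inner cell mass (ICM) with its primitive endoderm (PE) against the host blastomeres and its epiblast facing away. An ICM this old cannot make trophectoderm, so the host has to enclose it. PE left facing outward stays on the surface where trophectoderm belongs, probably because one polarised epithelium cannot spread over another, although that explanation is unproven. Such embryos can implant but fail to reach term. If I let pairs stick at random, I will probably waste many of them and have fewer animals to breed.

My steps will be as follows.

1. After immunosurgery, I will find the GFP-positive PE layer under the fluorescence stereomicroscope. Any ICM with a sorted layer needs orienting, whatever its nominal age.
2. I will put the ICM and host in M2 with 300 µg/ml phytohaemagglutinin, keeping them apart.
3. Under fluorescence, I will turn the green face towards the blastomeres and nudge the two together until they adhere.
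4. I will rinse in M2, culture each pair in KSOM under oil, and recheck it in the well in case the ICM has rolled.
5. After about 24 hours, I will transfer the embryos to the oviducts of day-one pseudopregnant recipients.

Before using those recipients, I should culture a pilot batch for 48 hours and stain for CDX2. I want continuous trophectoderm around all donor cells, and GFP on the outer surface means failure. Neither a cavity nor an implantation site can reassure me, since wrongly oriented pairs produce both.

I will keep to cultured donors, because the method is untested with freshly flushed E4.5 embryos. Even with correct orientation, I should budget for only around a third of transferred embryos reaching term. Germline contribution is a separate question that the breeding will have to answer.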